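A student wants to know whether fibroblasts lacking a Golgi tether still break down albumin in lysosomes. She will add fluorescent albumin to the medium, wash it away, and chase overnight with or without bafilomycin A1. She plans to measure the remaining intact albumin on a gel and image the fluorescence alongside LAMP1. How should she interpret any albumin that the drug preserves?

A hasty verdict that overnight bafilomycin spoils this experiment would discard a sound test. Signal in a compartment equals what arrived, minus what left or was destroyed. A poorly retained Golgi protein occupies the Golgi before disposal, and prolonged bafilomycin can leave it staining there, although only unquantified images of one protein in one line support this.

This albumin comes from the medium and travels through endosomes, so there is no Golgi pool to rescue. Reducing destruction therefore raises signal along the endocytic route. Proceed, and read preserved albumin in LAMP1-positive compartments as support for lysosomal breakdown.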